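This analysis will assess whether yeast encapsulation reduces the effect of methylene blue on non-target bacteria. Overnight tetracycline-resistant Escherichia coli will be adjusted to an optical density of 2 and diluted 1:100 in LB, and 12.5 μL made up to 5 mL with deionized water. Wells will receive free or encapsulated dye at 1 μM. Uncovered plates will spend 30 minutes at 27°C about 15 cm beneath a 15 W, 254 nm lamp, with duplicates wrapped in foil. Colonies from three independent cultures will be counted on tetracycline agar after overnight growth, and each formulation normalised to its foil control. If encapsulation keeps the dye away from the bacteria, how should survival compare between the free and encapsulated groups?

Survival should be at or near zero in both illuminated groups, even if encapsulation works perfectly, because 254 nm light kills E. coli directly by damaging DNA. A 15 W lamp at 15 cm delivers roughly 1 mW/cm² or more, giving on the order of 2,000 mJ/cm² in 30 minutes. Only a few mJ/cm² are needed for each tenfold kill.

Nothing in the wells offers enough protection. The bacteria are diluted 40,000-fold, to a few tens of thousands per mL, in almost transparent water, and 1 μM dye absorbs very little. Any stray survivors in the encapsulated group could simply have been shaded by yeast. The foil controls should grow normally, but normalising to them cannot separate killing by the lamp from killing by the dye, so empty plates would say nothing about encapsulation.

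We will therefore switch to red light near 660 nm, where methylene blue absorbs strongly, and add illuminated dye-free and empty-yeast controls. At an exposure that spares those controls while free dye kills, higher survival with encapsulated dye would indicate protection.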